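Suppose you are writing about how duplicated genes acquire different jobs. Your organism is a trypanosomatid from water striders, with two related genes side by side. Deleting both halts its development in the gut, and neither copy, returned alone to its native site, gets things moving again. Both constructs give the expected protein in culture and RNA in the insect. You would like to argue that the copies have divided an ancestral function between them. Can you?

You can't yet, because that evolutionary story requires each protein to have been present when rescue failed. A construct can work in culture, be transcribed in the insect, and still give no detectable protein there. We have little evidence on how often, so look. Immunostain cells from the strider's gut beside a rescuing line carrying the intact pair, comparing stages matched by shape. Normal protein without rescue means that copy is insufficient. Missing protein leaves your argument untested. And if cells stall before the expressing stage, you cannot tell whether absence caused the stall or resulted from it.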